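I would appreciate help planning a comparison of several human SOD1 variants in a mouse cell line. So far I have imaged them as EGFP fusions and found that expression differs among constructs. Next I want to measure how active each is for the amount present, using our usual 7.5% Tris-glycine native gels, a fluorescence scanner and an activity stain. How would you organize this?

Start by recloning into a tdTomato vector. Under your conditions, the cells' own SOD1 and the EGFP fusion lie too close together to quantify. Only the stain detects the host enzyme, so its activity gets credited to your fusion, probably flattering the weakest constructs most. The tdTomato fusion separates well enough, and your existing plasmids remain good for imaging and denaturing Westerns.

Transfect wild type, your variants and an inactive fusion such as G85R, leaving one culture untransfected. Harvest about two days later in cold, nondenaturing buffer. Use serial dilutions to find where fluorescence and clearing are both linear, then run your samples cold, scan, and stain with NBT/riboflavin.

My tag advice comes from qualitative evidence in just one line and gel system, so overlay your images and verify that both negative controls lack clearing wherever fusions migrate. Otherwise, change the gel strength or run time.

Finally, divide background-corrected fusion clearing by matching fluorescence across a consistent set of species, excluding mouse SOD1. Report values relative to wild type, with dimer fractions alongside.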